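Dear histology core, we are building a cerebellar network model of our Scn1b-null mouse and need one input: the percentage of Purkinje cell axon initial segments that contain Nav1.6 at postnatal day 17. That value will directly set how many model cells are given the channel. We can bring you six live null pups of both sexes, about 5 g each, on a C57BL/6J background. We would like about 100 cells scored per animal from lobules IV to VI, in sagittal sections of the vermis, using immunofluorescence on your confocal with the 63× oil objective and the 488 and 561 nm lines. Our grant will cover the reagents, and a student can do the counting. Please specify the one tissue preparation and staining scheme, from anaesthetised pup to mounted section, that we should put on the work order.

This percentage goes straight into a model, so any staining failure becomes a cell without the channel. With 600 cells, counting error is at most about four percentage points at 95% confidence, before variation between pups. Routine overnight fixation in 4% paraformaldehyde could cost far more, because crosslinking masks sodium channel epitopes at the initial segment, and any weakened signal in the null would vanish first. I therefore want light fixation.

With two channels, I have one marker for the denominator. Ankyrin G marks initial segments, but also labels neighbouring neurons and could be reduced along with Nav1.6. Calbindin identifies Purkinje axons independently. It is soluble, which argues against unfixed sections, but brief perfusion should retain it. An initial segment is typically about 20 µm long, so thin sections would truncate many, whereas 40 µm should leave plenty intact.

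I'm fairly confident in the following order. Under terminal anaesthesia, perfuse transcardially at about 2 mL/min with a brief PBS flush, then 10 mL of cold, fresh 2% paraformaldehyde in phosphate buffer. Postfix the cerebellum for 30 minutes on ice, wash, sink in 30% sucrose at 4°C, freeze in OCT and cut 40 µm sagittal vermis sections. Block free-floating for an hour in 10% goat serum with 0.3% Triton X-100. Incubate for 48 hours at 4°C with knockout-validated rabbit anti-Nav1.6 and guinea pig anti-calbindin, typically 1:200 and 1:500. Wash, apply cross-adsorbed goat anti-rabbit Alexa Fluor 488 and anti-guinea pig Alexa Fluor 568 at 1:500 for two hours, wash and mount in ProLong Glass under a number 1.5 coverslip.

I would process a wild-type littermate alongside, where nearly all Purkinje initial segments should stain, and score only axons traced by calbindin for 30 µm from the soma before viewing Nav1.6.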